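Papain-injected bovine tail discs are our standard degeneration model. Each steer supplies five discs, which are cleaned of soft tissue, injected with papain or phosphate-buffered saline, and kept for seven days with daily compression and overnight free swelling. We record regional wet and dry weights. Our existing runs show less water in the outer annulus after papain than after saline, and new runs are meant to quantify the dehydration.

1. Randomly reserve one disc per steer for sampling on day 0, because saline controls can swell and make unchanged papain tissue look dry.
2. Measure outer annulus water identically in all groups, as 100 × (wet − dry)/wet, so the values are comparable.
3. Compare both cultured groups with day 0 within animals to identify which moved. Papain below day 0 supports dehydration, while saline above it indicates swelling. Both can occur.
4. Check fresh against saline discs before scaling up, since the evidence is sparse and laboratories differ.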